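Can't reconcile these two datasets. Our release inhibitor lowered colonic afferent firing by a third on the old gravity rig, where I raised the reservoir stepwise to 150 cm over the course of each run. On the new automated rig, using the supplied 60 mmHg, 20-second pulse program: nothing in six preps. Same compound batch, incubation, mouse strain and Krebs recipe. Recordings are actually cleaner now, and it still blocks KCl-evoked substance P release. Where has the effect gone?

Your new pulse is probably too brief and mild to release much substance P, leaving the inhibitor nothing to remove. In mouse colon, prolonged, high-pressure distension can recruit a peptide component of roughly a third of the firing, which fits your old result. A 150 cm water column is about 110 mmHg, whereas 60 mmHg is only about 82 cm. The KCl result shows that the compound is active without showing that your pulse releases anything.

Before using another mouse, reanalyse the old recordings step by step, looking particularly at the first 20 seconds of the step nearest 80 cm. Then work through these possibilities in order:

1. The stimulus is too short. If inhibition appeared late within each step or run, restore the old hold times and analyse sustained firing separately from the initial burst. Whether duration or pressure matters more is uncertain, and they rose together in your staircase, so compare a long 60 mmHg hold with a brief 110 mmHg pulse to separate them. Put high pressures last, because they can sensitise or damage the tissue.
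2. The pressure is too low. If the old inhibition only emerged above about 80 cm, this fits. Extend the new program to 110 mmHg, provided the transducer and ties tolerate it.
3. Less compound reaches the tissue. If the old effect was already clear at low pressures, suspect adsorption to new tubing, more dead volume or faster washout. Test the bath fluid in your release assay, and check temperature and flow at the tissue.
4. You're sampling different fibres. Cleaner recordings may reflect finer strands or different spike detection, so compare low- and high-threshold units separately.

The decisive experiment is to run the exact old staircase on the new rig, with interleaved vehicle controls and pressure verified at the cannula against a water column. Include a 10 µM aprepitant group, since a negative says little unless NK1 blockade reduces firing. If the staircase fails, connect the gravity reservoir to the new bath. Should vehicle preparations also lose a third of their response, the original effect was rundown. If inhibition returns only with long runs to high pressure, report it as specific to prolonged, supraphysiological distension. For routine use, you could then program two 40 mmHg reference ramps at 1 ml/h, followed by treatment and one ramp to 120 mmHg over about ten minutes, normalised to the second reference peak.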